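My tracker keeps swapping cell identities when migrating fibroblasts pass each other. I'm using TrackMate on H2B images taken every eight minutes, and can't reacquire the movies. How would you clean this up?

I'd retrack with TrackMate's Kalman tracker, since fibroblasts usually hold their direction while passing. Check the detections first, though. If touching nuclei become one spot, redetect with StarDist, because no linker can fix that reliably.

Start with a search radius of 15 to 20 µm and a two-frame gap, and tune against about 20 crossings you've followed by eye. If cells turn on contact, try the LAP tracker with penalties on nuclear area and mean H2B intensity. Disable merging, and allow splitting only if you need lineages.

Then flag close approaches and sudden jumps in brightness or area, and correct those in TrackScheme last, since retracking overwrites edits. Cut tracks wherever identity remains ambiguous, but keep the fragments, because dropping every cell that meets another biases you toward isolated cells.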